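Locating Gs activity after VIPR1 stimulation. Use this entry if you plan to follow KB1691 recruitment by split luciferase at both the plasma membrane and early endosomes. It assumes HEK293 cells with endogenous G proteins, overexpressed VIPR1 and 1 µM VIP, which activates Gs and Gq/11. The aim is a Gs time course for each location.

1. Prepare paired wells for each compartment. Surface KB1691 recruitment here includes a Gq/11-dependent signal that overstates Gs, whereas the endosomal response can be read as Gs.
2. Incubate one member of each pair with 1 µM YM-254890 and the other with 0.1% DMSO for 30 minutes at 37 °C. Do not wash, because Gq/11 must stay inhibited throughout.
3. Test a known Gq/11 response alongside, since inactive inhibitor would also give matching traces.
4. Collect a 5-minute baseline and 30 minutes after VIP or vehicle, at 30-second intervals. The extra signal can be early and fleeting.
5. Normalise each well to its baseline and subtract the vehicle response to correct for expression and drift.
6. Discard the first 60 seconds after VIP from endosome traces, as surface signal can bleed through.
7. Where the paired traces match, as expected at endosomes, omit the inhibitor in future. Where they differ, report both and adopt the inhibitor trace as the Gs estimate, recognising that it excludes any real effect of Gq/11 on Gs.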